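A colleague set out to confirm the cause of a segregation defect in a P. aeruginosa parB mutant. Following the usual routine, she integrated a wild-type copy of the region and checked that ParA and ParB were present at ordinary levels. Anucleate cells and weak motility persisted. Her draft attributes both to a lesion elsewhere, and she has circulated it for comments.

The conclusion is premature, because ordinary protein levels do not predict rescue in this system. Both defects can persist in an integrant and vanish once the native locus is restored. This is documented only narrowly, so she should test it in her strain. She should complete the exchange using a counterselectable marker, confirm loss of the vector, duplicate and mutant allele by PCR and sequencing, and rescore both traits beside the parent, mutant and integrant. A lesion elsewhere becomes the leading explanation if that verified revertant still fails to recover.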